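When does a low reading reveal a successful rival? In bacteria engineered to make a sugar-bearing antibiotic, native pathways consume the precursor of that sugar. Deleting them can multiply production, even when no sugar-free intermediate builds up to announce a shortage. Why none builds up is unknown.

Evidence can be contested too. Peptide identification software assigns each mass spectrum to its best-scoring sequence. An incorrect candidate of equal mass can displace the true one, and discarding the bad match afterward restores nothing. The search must be rerun without it. In both settings, whatever one contender captures is unavailable to another.

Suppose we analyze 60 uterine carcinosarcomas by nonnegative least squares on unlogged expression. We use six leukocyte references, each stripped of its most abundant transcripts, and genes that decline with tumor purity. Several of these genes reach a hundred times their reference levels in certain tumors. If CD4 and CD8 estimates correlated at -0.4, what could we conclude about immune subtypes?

Two closely matched candidates are again contending for one resource. T cell expression is divided like the precursor and, more exactly, assigned like the spectrum. Squaring the residuals lets a few huge genes govern the assignment, so the subset that fits them better is overstated and its neighbor understated. Apparent CD4-dominant and CD8-dominant subtypes could arise with no corresponding difference in cells.

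No subtype claim is yet justified, because genes extreme only in tumors pass through reference trimming and can produce r ≤ -0.3. As with peptides, the calculation must be repeated, although here we remove genes and keep both candidates. Identify each tumor's most expressed remaining signature gene, exclude the union from all tumors and references, and refit. Repeat until r exceeds -0.3. This cutoff is heuristic, and better accuracy is unproven, so report both correlations and the lost genes, and compare with staining. If the anticorrelation survives or the discriminating markers do not, report combined T cells.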